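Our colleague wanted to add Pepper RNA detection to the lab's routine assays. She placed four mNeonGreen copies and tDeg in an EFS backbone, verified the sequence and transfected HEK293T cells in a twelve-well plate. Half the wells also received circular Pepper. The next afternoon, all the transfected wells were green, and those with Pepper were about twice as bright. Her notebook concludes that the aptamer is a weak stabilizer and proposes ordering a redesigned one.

The order should wait, because the bright wells without Pepper point to a different problem. A better stabilizer cannot darken cells that never receive it. EFS is often considered moderate, yet it can apparently supply this reporter faster than HEK293T cells dispose of it. Twofold activation is about what that backbone would lead one to expect.

She should put the same insert behind UbC and miniCMV and repeat the paired transfections, with comparable Pepper expression and the same harvest time. For each promoter, activation is the mean signal with Pepper over the mean without. Her notes should say whether autofluorescence was subtracted, as subtraction increases this figure. The construct to keep has the best ratio among those with almost no background and adequate brightness. That will probably be UbC, at something like tenfold, because miniCMV supplies less protein to rescue.

Evidence for this ranking is limited, and the overload explanation is indirect. She can check it by measuring reporter mRNA with qRT-PCR and seeing whether background falls as transcript levels do.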